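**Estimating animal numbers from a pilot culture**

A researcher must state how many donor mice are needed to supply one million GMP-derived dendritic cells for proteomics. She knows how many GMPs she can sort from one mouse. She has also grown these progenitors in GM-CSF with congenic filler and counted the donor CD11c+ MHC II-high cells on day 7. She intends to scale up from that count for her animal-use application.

The count was taken on day 7, although the starting cells were GMPs. That day suits monocyte-dendritic cell progenitors. GMP-derived dendritic cells, mainly CD32b-positive, peak after the second week, so her calculation would overstate the mice required, even using day 9. She should run a three-week pilot, replacing half the GM-CSF medium every three to four days. Because the timing comes from one laboratory, she should count on days 7, 14, 17 and 21. Mice needed then equal one million ÷ (peak recovered dendritic cells per seeded GMP × GMPs per mouse).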